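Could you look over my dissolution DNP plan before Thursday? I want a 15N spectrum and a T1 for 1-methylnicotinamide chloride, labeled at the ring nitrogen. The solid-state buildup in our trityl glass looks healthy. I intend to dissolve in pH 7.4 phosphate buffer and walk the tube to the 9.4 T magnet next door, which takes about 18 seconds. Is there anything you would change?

Keep your neutral buffer. Unmethylated ring-15N nicotinamide loses its polarization at low field, probably through proton exchange at the exposed ring nitrogen. That compound needs transfer in ordinary water at pH 12–13, far above its pKa, and D2O is no substitute. Your ring nitrogen carries a methyl group, so it cannot take up a proton, and the signal survives neutral transfer. Dissolve, carry the tube over promptly, and record a small-flip-angle decay as usual. Experience with these compounds varies between labs, so confirm survival on your first shot.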